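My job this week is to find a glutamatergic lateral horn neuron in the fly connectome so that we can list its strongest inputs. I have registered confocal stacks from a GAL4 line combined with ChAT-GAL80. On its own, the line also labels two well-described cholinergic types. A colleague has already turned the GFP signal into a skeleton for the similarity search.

That skeleton could combine several neurons and retrieve the wrong cell's inputs. ChAT-GAL80 may leave a whole cholinergic type glowing, so both types stay on my candidate list until I see them unlabeled in counterstained brains. Before searching, I will identify each stack's GFP-positive somata and set aside the known arbors of any cholinergic survivors. Only the separable remainder goes into my provisional query. I will trust the match, and its input list, once an independent, narrower driver reproduces those branches and their endpoints.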